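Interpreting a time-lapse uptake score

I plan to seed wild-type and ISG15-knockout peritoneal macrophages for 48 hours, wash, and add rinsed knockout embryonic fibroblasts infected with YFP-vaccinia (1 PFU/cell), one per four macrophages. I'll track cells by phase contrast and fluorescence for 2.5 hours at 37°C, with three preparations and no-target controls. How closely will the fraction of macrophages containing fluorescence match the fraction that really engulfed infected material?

The obvious reading is that a macrophage which acquires YFP has eaten infected material. The label arrives with the fibroblasts, rinsing removes most free virus and loose debris, and the no-target controls set the threshold for macrophage autofluorescence.

Fibroblasts can also engulf dying neighbours, so might their uptake be credited to macrophages? For that to matter, they would have to do it often and be misidentified as well. They make up only about a fifth of the cells, are much less efficient phagocytes, and arrive as rounded, infected cells on top of macrophages that have been attached for 48 hours. Tracking from the first frame tells you which cell is which, so a fibroblast that eats something never enters the macrophage count. Both genotypes also receive the same targets.

Fluorescence without engulfment would require either a target resting on a macrophage or infection of the macrophage itself. The recordings help with both. An attached target keeps its own outline, whereas ingested material is enclosed and moves with the cell. New YFP synthesis requires virus transfer, entry, expression and fluorophore maturation, so within 2.5 hours it should give at most a faint, diffuse signal, unlike a bright inclusion taken from a neighbouring cell. Very small or nonfluorescent fragments will be missed, and YFP fades as phagosomes acidify, so count a macrophage as positive once it has acquired an inclusion at any point in its track.

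The obvious reading holds. The tracked fraction should closely approximate the fraction that engulfed visibly infected material, and it is a sound basis for comparing wild-type and knockout macrophages across your three preparations.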